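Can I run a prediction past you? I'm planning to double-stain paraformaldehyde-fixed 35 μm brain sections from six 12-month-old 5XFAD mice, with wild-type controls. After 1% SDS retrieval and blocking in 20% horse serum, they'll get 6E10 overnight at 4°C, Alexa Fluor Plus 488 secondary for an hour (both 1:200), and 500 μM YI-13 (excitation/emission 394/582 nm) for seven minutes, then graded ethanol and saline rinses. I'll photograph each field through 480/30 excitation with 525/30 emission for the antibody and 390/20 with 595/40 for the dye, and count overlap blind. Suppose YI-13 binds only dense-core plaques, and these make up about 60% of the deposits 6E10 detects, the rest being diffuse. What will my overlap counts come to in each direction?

The two directions have different denominators. Of every 100 deposits detected by 6E10, about 60 have dense cores and should bind YI-13, while every YI-13 deposit should contain amyloid beta.

Optical crosstalk could inflate overlap if antibody fluorescence made diffuse plaques visible in the dye channel. However, Alexa 488 is weakly excited at 390 nm and emits only a small tail near 595 nm, while YI-13 should be poorly excited at 480 nm. Leakage is unlikely to approach the brightness of a stained core.

Access could reduce overlap, because antibodies penetrate compact cores less readily than small dyes do. Yet 6E10 should still label the surrounding rim, which is sufficient when whole plaques are scored. Ordinary SDS retrieval is unlikely to dismantle fixed cores, and the ethanol rinses should chiefly remove loosely bound dye.

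The expected counts are therefore close to 100% of YI-13-positive deposits also positive for 6E10, and about 60% of 6E10-positive deposits also positive for YI-13. The remaining 40% will be antibody-only diffuse deposits, and wild-type sections should have essentially no plaques. These figures apply to counts of extracellular deposits, rather than overlapping pixel area.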